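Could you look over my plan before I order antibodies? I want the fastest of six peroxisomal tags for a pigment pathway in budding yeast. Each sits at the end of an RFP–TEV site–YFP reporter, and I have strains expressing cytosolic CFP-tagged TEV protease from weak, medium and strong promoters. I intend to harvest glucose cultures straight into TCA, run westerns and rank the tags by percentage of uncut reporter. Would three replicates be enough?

Change the readout before adding replicates. Peroxisomes import folded proteins with their partners, so TEV can probably enter on the reporter and continue cutting. TCA cannot undo cleavage in living cells, and tags differing tenfold could give similar bands. Protease entry is only inferred, so compare blots with images of the same cultures if you want to check your readout. RFP released after import stays in the organelle, which makes location the better record.

Dilute overnight cultures 50-fold into synthetic glucose medium and shake for six hours at 30 °C. Take unsaturated confocal images of live cells at 100× with fixed settings. Outline peroxisomes in YFP, subtract background, and divide their mean RFP brightness by the cytosolic mean to get B.

Then calculate the imported fraction, f = Bv/(Bv + 1 − v), using v ≈ 0.0085 for the peroxisomal share of cell volume. Choose the tag with the highest f at one promoter that leaves measurable RFP in both compartments, confirming equal protease by CFP. RFP should be punctate without protease and diffuse without a tag.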